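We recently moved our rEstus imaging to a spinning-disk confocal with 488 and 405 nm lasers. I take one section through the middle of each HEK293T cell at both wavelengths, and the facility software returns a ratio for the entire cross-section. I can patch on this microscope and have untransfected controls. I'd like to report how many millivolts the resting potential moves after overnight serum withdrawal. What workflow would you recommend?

Sensor in internal compartments can be nearly dark under blue excitation yet bright under violet, and it does not report surface voltage. A confocal section still includes compartments lying in its plane. Your cross-section ratios can therefore run low, giving a false depolarization that differs among cells. Controls without sensor cannot reveal how much to subtract.

Let photoswitching settle, then mark a narrow contour along the bright perimeter at 488 nm. Transfer it unchanged to 405 nm, and remove from both channels any parts beside internal puncta or with indistinct membrane labeling. Divide the background-corrected means to obtain R = F488/F405.

Calibrate by patching on this microscope, keeping the contour rule and buffered pH constant. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)] and invert it as V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], avoiding the flat ends.

The supporting observations are qualitative and from widefield imaging, so verify the approach with your lasers. Look for overlapping single-cell calibrations and readings near 0 mV in 1 µM gramicidin, and thin the contour if its inner pixels depress R.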